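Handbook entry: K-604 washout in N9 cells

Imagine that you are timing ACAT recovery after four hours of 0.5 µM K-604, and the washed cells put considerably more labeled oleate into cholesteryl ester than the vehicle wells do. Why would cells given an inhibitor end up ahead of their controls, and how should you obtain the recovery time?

This rise is expected. Treatment increases cholesterol in mitochondria-associated ER membranes, where ACAT1 is concentrated. Extra substrate is the probable cause, but that is unproven, and ACAT1 also gathers there and may contribute.

1. Lyse cells before washout and at 30, 60 and 120 minutes, because enzyme recovery takes around an hour.
2. Assay with radiolabeled oleoyl-CoA in mixed micelles, because they provide excess cholesterol while leaving earlier inhibition detectable.
3. Don't convert the gap between assays into cholesterol buildup, since its cause is unsettled.
4. Report recovery from micelle activity per milligram of protein, relative to time-matched vehicle.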